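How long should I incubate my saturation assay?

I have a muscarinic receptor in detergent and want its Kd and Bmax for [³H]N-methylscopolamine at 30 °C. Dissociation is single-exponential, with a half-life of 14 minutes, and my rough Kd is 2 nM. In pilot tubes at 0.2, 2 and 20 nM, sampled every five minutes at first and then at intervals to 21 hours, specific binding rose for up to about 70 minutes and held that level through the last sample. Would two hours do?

Best answer: A dissociation curve does not always reveal the slowest process in a binding reaction. Some solubilized receptors bind ligand quickly and then give up part of it over hours, apparently because sites shift toward lower affinity. Digitonin-solubilized M2 from Sf9 cells does this with your radioligand at 30 °C. Binding peaks near 20 minutes and falls to a level that holds from 9 to 21 hours, so that preparation needs about 15 hours despite its single-exponential dissociation.

Your pilot settles the matter for your material. You followed binding below, near and above Kd for 21 hours, and it rose and stayed there. With no overshoot, the ordinary rule applies, and two hours is fine.

1. Take five dissociation half-lives as the minimum. That is 70 minutes, which brings a simple reaction to about 97% of equilibrium or better. Two hours leaves a comfortable margin.
2. Prepare ten to twelve concentrations from about 0.2 to 20 nM in replicate, keeping the buffer, detergent and temperature of the pilot.
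3. Include matching tubes with excess atropine to measure nonspecific binding.
4. Use little enough receptor that less than about 10% of the radioligand is bound, or calculate the free concentration by subtracting bound from total.
5. Incubate for two hours, separate bound from free quickly and consistently, and count.
6. Subtract nonspecific binding and fit B = Bmax·L/(Kd + L), where L is the free concentration. Report Bmax as the capacity for this particular radioligand.

An overnight incubation would gain you nothing here. Repeat the pilot if you change the preparation or radioligand, or add an allosteric modulator, since any of these can change the time required.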